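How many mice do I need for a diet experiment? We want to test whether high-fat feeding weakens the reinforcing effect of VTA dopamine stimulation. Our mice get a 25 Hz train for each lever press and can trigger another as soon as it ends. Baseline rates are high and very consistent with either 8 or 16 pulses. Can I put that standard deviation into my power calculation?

Settle the schedule first, because that consistency may just reflect how fast a mouse can press. If halving the train barely changes the rate, a diet that weakens reinforcement could go unnoticed even in a large cohort.

Remove reward cues and make the lever ineffective for 1 s after train offset. Strong trains can maintain pressing across that gap while weaker ones lose it. Pilot 4, 8 and 16 pulses in separate sessions, using 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. Square-root all presses in each block's final five minutes and test the within-mouse interaction of length and lockout.

Choose a wait that spreads the trains out and a train that gives intermediate pressing. Use the variance from that condition to size the diet groups.

Do verify this locally, as results are mixed between labs. A 3 s wait can suppress mice across the board, although rats can work on 20 s intervals. You could also pilot 5–10 presses per reward, but the support for that concerns frequency in rats, and heavier requirements can abolish responding.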